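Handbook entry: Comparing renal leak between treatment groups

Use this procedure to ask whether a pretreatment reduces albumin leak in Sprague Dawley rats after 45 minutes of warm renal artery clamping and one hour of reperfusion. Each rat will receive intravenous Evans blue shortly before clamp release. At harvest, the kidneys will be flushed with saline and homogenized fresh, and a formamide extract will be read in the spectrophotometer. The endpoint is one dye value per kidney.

The dye here is measured in an extract of flushed, unfixed tissue, which makes Evans blue suitable. Leaked dye escapes notice when post-ischemic rat kidney is viewed by brightfield in thin fixed sections, but this assay involves neither sectioning nor histological processing.

1. Give every rat, including nonischemic controls, the same dose per kilogram and circulation time, because both affect tissue dye content.
2. Flush until the effluent clears, since dye remaining in vessels adds to the reading.
3. Weigh and homogenize each kidney, then extract in a measured volume of formamide. Keep time and temperature constant so that recovery is comparable.
4. Centrifuge the extract, because suspended debris raises apparent absorbance.
5. Read the supernatant at 620 nm against standards in the same solvent. Subtract a dye-free kidney blank to allow for tissue color.
6. Multiply concentration by extract volume to obtain dye per kidney. Record weight separately, since swelling lowers values expressed per gram.

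Compare the treatment groups by extracted dye as planned.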